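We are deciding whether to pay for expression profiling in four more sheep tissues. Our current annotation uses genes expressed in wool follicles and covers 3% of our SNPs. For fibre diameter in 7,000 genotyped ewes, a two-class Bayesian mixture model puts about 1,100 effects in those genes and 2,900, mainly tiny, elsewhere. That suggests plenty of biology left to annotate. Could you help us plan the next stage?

Hold the tissue order until you have simulated what a complete follicle annotation would produce in your flock. Models such as BayesRC can assign weak effects to unannotated SNPs linked to the true variants. This can create a few hundred outside effects or a few thousand, so your 2,900 might reflect much missing biology or none. Those magnitudes come from simplified simulations and cannot correct your count.

Use the ewes' actual genotypes, your existing classes and the heritability of fibre diameter. First draw all causal variants from follicle genes. Then put, say, 10%, 25%, 50% and 75% elsewhere. Refit several replicates of each with unchanged settings, and keep every scenario that reproduces your counts by class and effect size.

If only scenarios with substantial outside signal match, broader annotation is worth pursuing, although this does not identify the tissues. If the follicle-only scenario also matches, these counts cannot justify the purchase, nor prove your list complete. Base any expansion instead on well-supported large outside effects in weak linkage disequilibrium with follicle SNPs.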